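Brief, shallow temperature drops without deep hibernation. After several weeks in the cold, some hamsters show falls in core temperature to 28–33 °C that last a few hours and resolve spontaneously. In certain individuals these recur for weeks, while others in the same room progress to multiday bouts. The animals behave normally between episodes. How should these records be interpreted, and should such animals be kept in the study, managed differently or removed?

These are most likely normal shallow torpor episodes, often called test drops, and healthy animals should stay in the study. In Syrian hamsters they commonly precede hibernation, although some individuals never progress. In Djungarian hamsters, daily torpor is the normal pattern and multiday bouts are not expected.

1. Score the episodes separately from deep torpor using fixed criteria, for example below 34 °C for at least 30 minutes for shallow episodes and below 10 °C for over 24 hours for deep bouts. Report onset, minimum and duration, and do not pool these animals with euthermic controls.

2. Check for obstacles to progression. Log temperature at cage level, aiming for about 5 °C, confirm short days without light leaks, and provide ample nesting material. Drops that end at the same time as husbandry visits suggest disturbance. Large testes in males suggest an incomplete short-day response. In Syrians, plentiful food delays onset, and animals above 140 g often hibernate poorly.

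3. If underfeeding suits the study and is specifically approved, consider restricting Syrians of 115–135 g after at least three weeks of cold and short days. Clear hoards and give 10 g, 5 g, then 3 g daily, with water. Hibernation usually follows in about ten days. The best food type is uncertain, so pilot one, tracking weight and checking torpid animals daily, since failed arousal can kill.

4. Otherwise, leave management unchanged and allow about 12–16 weeks of cold before classing an animal as a non-hibernator. Retain it in the reported totals, and start extra animals next time if deep torpor samples are essential.

5. Rewarm the animal and seek veterinary advice if it fails to recover spontaneously, becomes hunched or dehydrated, stops eating or crosses the approved weight-loss limit. Gradual, modest weight loss is common before hibernation and does not alone justify removal.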